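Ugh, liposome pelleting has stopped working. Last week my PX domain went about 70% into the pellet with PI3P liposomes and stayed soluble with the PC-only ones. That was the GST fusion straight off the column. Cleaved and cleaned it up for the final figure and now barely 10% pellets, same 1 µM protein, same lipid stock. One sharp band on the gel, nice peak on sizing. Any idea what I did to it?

You probably did nothing to it except remove the GST. GST dimerises, so the fusion had two PX domains gripping each liposome. Many PX domains bind weakly as monomers, and your clean band and peak fit a healthy protein that has lost that avidity.

Run fusion and cleaved protein side by side, in the same buffer with one fresh batch of liposomes, and read it this way:

1. If only the fusion binds, avidity is the likely answer. Titrate total lipid from about 0.25 to 2 mM and raise PI3P to 5 or 10 mol%. Adding 20% PS often helps, but include a matched control without PI3P.
2. If the cleaved protein recovers, suspect your sizing buffer, since extra salt or phosphate can weaken binding. Use 20 mM HEPES with 100 to 150 mM NaCl.
3. If both fail, suspect the liposomes or ageing PI3P. Check that they pellet, then try a new aliquot.

If the monomer won't bind even at high lipid, check its intact mass for a small protease clip that the gel would miss.

For the figure, I'd show the monomer titration. The fusion is still fair evidence of PI3P binding if you label it and include GST alone, but it overstates the affinity.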